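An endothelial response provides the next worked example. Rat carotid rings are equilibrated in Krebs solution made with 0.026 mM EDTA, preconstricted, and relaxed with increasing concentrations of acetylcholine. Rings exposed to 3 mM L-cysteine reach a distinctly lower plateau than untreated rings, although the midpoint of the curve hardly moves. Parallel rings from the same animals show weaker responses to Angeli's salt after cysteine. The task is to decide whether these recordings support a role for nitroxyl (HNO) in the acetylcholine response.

Begin with the bathing solution. Chelator-free Krebs can conceal the effect of cysteine on an HNO donor, a problem known from rat mesenteric arteries that makes unchanged curves uninformative. This solution includes EDTA, and the reference donor was inhibited as expected. The concern does not apply, and the recordings can be analysed as they stand.

Obtain a pEC50 and a maximum from each fitted curve. For every animal, take untreated minus cysteine-treated values for both quantities, then present the mean differences with their confidence intervals. Raising ten to the pEC50 difference expresses it as a fold shift. Treat the Angeli's salt curves in the same way.

For acetylcholine, the fold shift will be close to one, and the effect will appear in the maximum. A depressed plateau is sufficient evidence of inhibition, with no accompanying loss of potency required.

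Because cysteine inhibited both responses, the conventional conclusion holds: the recordings support a contribution from HNO. They cannot identify the mediator with certainty, since cysteine also reacts with other vasoactive substances.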